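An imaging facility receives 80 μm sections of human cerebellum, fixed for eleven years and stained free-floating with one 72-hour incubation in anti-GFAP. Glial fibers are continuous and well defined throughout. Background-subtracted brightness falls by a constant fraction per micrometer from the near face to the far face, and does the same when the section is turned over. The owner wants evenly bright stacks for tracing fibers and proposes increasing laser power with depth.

For an evenly distributed target, write the signal at depth z as S(z) = B(z) × T(z), where B is bound label and T is optical transmission. Approximately, T(z) = exp(−kz).

Antibody enters a floating section of thickness h from both sides, so B(0) = B(h). The two faces therefore give the attenuation constant, k = ln[S(0)/S(h)]/h, and the label profile follows as B(z) = S(z) × exp(kz).

In brain fixed for years, some antibodies fail to fill the section in one incubation. B then has a central minimum, and ln S sags below the straight line joining its endpoints. That pattern would call for one or two additional 72-hour rounds of fresh primary, since no laser setting reveals unlabeled fibers.

Here, brightness falls by a constant fraction from whichever face is nearer the objective. Thus ln S is straight, B is constant, and the antibody has already reached the middle. The loss is optical.

The owner's proposal is right. Keep the staining, apply the usual depth compensation, starting near P(z) = P(0) × exp(kz) for laser power P, check for saturation and bleaching, and trace the fibers.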